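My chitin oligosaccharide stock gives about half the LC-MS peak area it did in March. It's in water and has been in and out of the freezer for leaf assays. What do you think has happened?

My first guess is that the LC-MS response has changed. A twofold difference in raw peak area over months is common with changes in source cleanliness, tuning or mobile phase, and freezing and thawing alone is unlikely to break chitin oligosaccharides.

The quickest test is to make a fresh solution from powder, ideally the same lot, and inject it alternately with the old stock at the same nominal concentration, three times each. If they agree, your stock is fine. Sum both anomer peaks if they separate, and check the protonated, sodium and ammonium ions, since signal can shift between them.

If the old stock really is lower, there are three main possibilities:

- Material may have come out of solution or been sampled unevenly. Freezing concentrates the solute, and the hexamer and longer chains dissolve poorly. Thaw the whole tube, warm it to about 37 °C, vortex, sonicate briefly and reinject. Recovery of the signal points to this cause.
- Microbes or stray leaf chitinases may have degraded it while it was thawed. Look for shorter oligomers and free N-acetylglucosamine at their own retention times, because fragments that coelute with the parent form in the source. Microbes can consume the products, so their absence doesn't clear the stock. Discard it if it is cloudy or stays low after warming.
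- Some may have stuck to the tube, which matters mainly at low micromolar concentrations or below. Store it more concentrated in low-binding tubes.

If you have no powder left, use an untouched aliquot, or see whether another standard run in March has dropped similarly. HPLC with UV detection near 205 nm against a new standard gives an independent concentration.

For the next batch, make about 1 mg/mL in sterile water, less for poorly soluble longer chains, and freeze single-use aliquots at −20 °C or below. If the loss proves real, repeat a recent leaf assay with fresh stock, since both dose and chain length affect elicitor activity.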